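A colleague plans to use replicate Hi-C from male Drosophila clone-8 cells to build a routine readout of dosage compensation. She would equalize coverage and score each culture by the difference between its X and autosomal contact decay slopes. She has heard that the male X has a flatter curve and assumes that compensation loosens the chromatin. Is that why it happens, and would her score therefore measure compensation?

She should expect the flatter curve. In clone-8 cells, as in late male embryos, X contacts decay more slowly than autosomal contacts, and low coverage is not responsible. The embryonic difference is about 0.1 in log-log slope over roughly 50–400 kb.

The reason is less settled than her plan assumes. Active chromatin decays more slowly even when paired, and compensation could explain much or all of the shift. However, the single X also has no homolog alongside it. This probably contributes, since the embryonic male X is shallower than the female X even in inactive chromatin. Unpairing also flattens decay in simulated polymers whose chromatin states are held fixed, perhaps because one fibre bends more easily than two. Her score could therefore mix pairing with regulation.

I recommend these revisions.

1. Downsample the raw reads to equal coverage, and track pairing as a separate variable.
2. Balance each chromosome independently in 25 kb bins, excluding the first two diagonals.
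3. Find the median signal P at each separation s, once for active and once for inactive chromatin.
4. Fit log P = a + b log s across 50–375 kb for every replicate.
5. Compare each state on the X with that state on the autosomes and on the X of a comparable two-copy female control. A shift limited to active chromatin makes activity the first lead, whereas a shift in both keeps pairing in contention.

She can explore pairing by letting the same simulated polymer refold with and without homolog tethers. She should not subtract that difference from her score, since doing so could erase a real compensation effect.

Finally, she should disrupt compensation in these cells, where the X stays unpaired, and repeat the fits. If the score moves beyond replicate variation, she can develop that responsive part as her readout. If it stays put despite effective disruption, she should choose another assay.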